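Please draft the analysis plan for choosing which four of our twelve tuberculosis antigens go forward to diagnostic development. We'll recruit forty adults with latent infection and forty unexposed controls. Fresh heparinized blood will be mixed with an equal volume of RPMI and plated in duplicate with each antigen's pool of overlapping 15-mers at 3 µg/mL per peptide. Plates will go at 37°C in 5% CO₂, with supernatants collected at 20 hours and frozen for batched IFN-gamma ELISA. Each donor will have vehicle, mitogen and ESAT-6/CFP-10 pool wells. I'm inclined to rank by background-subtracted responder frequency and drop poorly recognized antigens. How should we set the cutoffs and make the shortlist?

An overnight whole-blood assay detects T cells that are ready to make IFN-gamma promptly, as ESAT-6 and CFP-10 responders are. Some of my antigens might only show responses after several days of expansion. That would matter if I were cataloguing immunogenicity, but I'm choosing components for a practical diagnostic, so failing at 20 hours is a fair reason to be dropped. Overlapping 15-mers need little processing, the concentration is reasonable, and twofold dilution should preserve useful responses. I see no need to alter the culture.

The dilution does mean I can't borrow the commercial 0.35 IU/mL threshold, so my cutoffs must come from these data.

Ranking worries me more. Recognition of ESAT-6 and CFP-10 indicates infection because BCG and most environmental mycobacteria lack them. My candidates may not share that property, and a conserved antigen could top the list through cross-reactivity. The controls will expose this only if their vaccination background resembles that of the cases. Also, if latent infection is defined by a commercial release assay, the reference pool is favoured by construction, so I shouldn't require candidates to match it. With forty donors, a frequency near 50% is uncertain by about 15 points either way, making close ranks effectively ties.

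I'll run the assay as designed, with controls matched for BCG status. I'll average duplicates, subtract vehicle, and exclude donors who fail prespecified vehicle or mitogen limits. A response must exceed twice the donor's vehicle value, with a net signal above both the ELISA quantification limit and one common floor, set at the 95th percentile of net control values pooled across candidates. Antigens recognized by more than two of the forty controls will be dropped. I'll rank the rest by responder frequency in infected donors, report exact confidence intervals, and take the top four, settling near ties by how many additional donors each detects.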